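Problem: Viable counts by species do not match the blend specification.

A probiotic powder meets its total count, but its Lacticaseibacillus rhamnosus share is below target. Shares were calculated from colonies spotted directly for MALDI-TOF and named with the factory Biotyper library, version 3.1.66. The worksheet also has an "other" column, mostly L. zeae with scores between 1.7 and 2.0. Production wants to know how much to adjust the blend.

Likely cause: The "other" column probably holds miscalled L. rhamnosus. Under these conditions, that species can return a weak L. zeae match even though the library has many spectra for it. Excluding those colonies, or crediting them to L. casei, understates its share.

Remedy: Hold the adjustment. Run L. rhamnosus PCR on those isolates first, using primers that amplify neither L. zeae nor L. casei. Verify positives by a second, independent assay, then recalculate the shares. Reassign only verified isolates, because this tendency has not been established across laboratories.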